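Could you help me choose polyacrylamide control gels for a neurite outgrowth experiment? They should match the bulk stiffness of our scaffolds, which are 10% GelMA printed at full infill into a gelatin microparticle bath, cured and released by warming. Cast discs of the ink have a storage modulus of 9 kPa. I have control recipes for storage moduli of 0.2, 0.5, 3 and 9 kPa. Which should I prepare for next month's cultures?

Provisionally choose 0.5 kPa. Bath particles probably lodge in the ink and melt out, so even full infill can leave a gel over ten times softer than its casting. A modest allowance for dilution and porosity would point you to 3 kPa, which is probably far too stiff. Instead, divide 9 kPa by 15–20, giving 0.45–0.6 kPa. That factor rests on narrow evidence and gives only the order of magnitude. Before committing, measure released prints from three independent batches beside castings at 37 °C, and match your controls to the printed value.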